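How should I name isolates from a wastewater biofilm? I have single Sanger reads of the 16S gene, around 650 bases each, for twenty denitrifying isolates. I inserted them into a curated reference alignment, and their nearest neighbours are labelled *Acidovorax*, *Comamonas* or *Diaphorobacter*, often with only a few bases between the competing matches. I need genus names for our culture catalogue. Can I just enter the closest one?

With margins that narrow, a misaligned or mislabelled reference could decide the winner. This occurs among freshwater Comamonadaceae, though I can't say whether your references are affected. To find out, export them and add near-complete sequences from cultured representatives of all adjacent genera, including those missing from your hits. Remove the gaps and run MAFFT on references and isolates together, since merely changing tree programs retains alignment mistakes. Compare trees with the references intact and cropped to your reads. Catalogue a genus only where supported placement survives both, and use the family elsewhere.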